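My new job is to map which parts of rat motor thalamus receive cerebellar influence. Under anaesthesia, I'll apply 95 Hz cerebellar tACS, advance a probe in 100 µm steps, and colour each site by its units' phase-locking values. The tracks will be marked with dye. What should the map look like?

Each colour will compress many spikes into one figure, and such figures understate effects whose components differ. A combined plant disease score does this to a resistance gene, as persistent leaf curling masks the relief of yellowing.

My components are clusters of spike phases, which can also cancel. I expect a faint, patchy map, with holes that I could mistake for territory beyond cerebellar reach.

Near this highly effective frequency, thalamic cells often lock at two points 180° apart, so a strongly driven unit can score almost zero. I'll check each histogram and make a second map from |mean(exp(2iθ))|, doubling the phases θ to align those peaks. At this and any other frequency, I'll mark a unit responsive when the greater of its two scores exceeds 4.2/√N for N spikes.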